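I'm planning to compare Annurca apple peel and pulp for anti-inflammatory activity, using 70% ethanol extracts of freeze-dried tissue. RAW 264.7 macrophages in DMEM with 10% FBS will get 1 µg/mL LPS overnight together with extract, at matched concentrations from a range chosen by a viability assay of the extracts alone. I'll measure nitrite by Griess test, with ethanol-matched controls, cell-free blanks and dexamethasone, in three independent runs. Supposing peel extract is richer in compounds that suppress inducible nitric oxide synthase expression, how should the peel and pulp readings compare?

LPS induces nitric oxide synthase in RAW 264.7 cells, and the resulting nitric oxide accumulates in the medium partly as nitrite. Extract added with LPS is present throughout induction, so suppression of the enzyme's expression should translate into less nitrite overnight.

One possible complication is that viability was tested without LPS. If the combination killed cells, nitrite would fall without any specific anti-inflammatory action. To explain a halving of nitrite, however, it would have to remove roughly half the productive cells, early in the incubation and preferentially with peel. These cells generally tolerate overnight LPS at this dose in 10% serum, and the extracts are already restricted to tolerated concentrations. Much of the stress from LPS also comes from nitric oxide itself, which an active extract would reduce. A modest effect at the highest dose is possible, but it is unlikely to create the difference across the range. Staining the remaining cells after sampling the medium would confirm this easily.

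Peel polyphenols could also affect the chemistry. Their colour would raise the absorbance, which the cell-free blanks correct. Scavenging of nitric oxide or interference with colour development could lower it, but dilute, non-toxic crude extract is unlikely to account for a large fall in nitrite of tens of micromolar. Any such contribution would probably favour peel, slightly widening the gap without reversing it.

The peel extract should therefore give lower Griess readings than pulp at matched concentrations, with greater inhibition relative to the LPS plus ethanol control and a lower IC50 if one is reached. Pulp extract, much of which is sugar, should remain closer to that control. The difference should be clearest at intermediate to high non-toxic doses and shrink where neither extract acts or both inhibit fully. Nitrite supports that ranking, while attributing it specifically to enzyme expression would require an iNOS blot or mRNA measurement.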